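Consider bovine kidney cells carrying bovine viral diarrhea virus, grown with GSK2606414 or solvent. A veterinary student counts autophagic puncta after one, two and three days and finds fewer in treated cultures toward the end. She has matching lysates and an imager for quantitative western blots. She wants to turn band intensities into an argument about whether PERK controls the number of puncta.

Begin with what the comparison contains. The difference between drug and solvent reflects everything the drug changes by that time. Assigning it to PERK therefore requires evidence about the other sensors. IRE1α cannot be assumed to hold steady or rise: in Zika-infected A549 cells, the drug partially reduces its phosphorylation at 48 and 72 hours, though not at 24. Support beyond that system is lacking, so bovine cells need their own measurement.

It follows that every counting time needs mock and infected lysates, with and without drug, probed for PERK, phospho-IRE1α, total IRE1α and a loading control. Thapsigargin, with and without drug, supplies positive controls. Any claim that ATF6 is spared requires a cleavage assay.

Within the linear range, the phosphorylated band is P = aNf, where N is the protein amount, f is its phosphorylated fraction and a is a detection factor. The total band is T = bN, with its own factor b. Thus R = P/T = (a/b)f. The factors cancel between samples on the same blot, giving:

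Percent inhibition = 100 × (1 − R with drug / R with solvent).

Because those factors multiply and vary between experiments, use a paired test on log R across at least three independent experiments. Because a falling T raises R, examine totals too.

Downstream signals have additional inputs. Several kinases feed the ratio of phosphorylated to total eIF2α, so measure it as a consequence and judge inhibition by loss of PERK's slower band. ATF4, CHOP and spliced XBP1 can fade despite phosphorylated sensors, so they count only when infected solvent controls show them.

If IRE1α changes, titrate at that time and read both sensors. Should no dose separate them, report both effects and test the puncta with PERK depletion or an unrelated inhibitor. Finally, interpret each day separately, remembering that cooperation between arms can leave counts unchanged.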